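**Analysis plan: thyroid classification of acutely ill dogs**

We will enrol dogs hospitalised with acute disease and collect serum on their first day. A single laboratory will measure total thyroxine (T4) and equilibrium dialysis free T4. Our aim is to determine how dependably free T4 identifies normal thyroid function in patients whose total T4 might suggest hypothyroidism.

Sick dogs with low total T4 can show low free T4 without being hypothyroid, so admission values will not determine diagnoses. We will reassess all dogs once recovered, two to four weeks after discharge.

The primary outcome will be the proportion with normal admission free T4 among those with low total T4 that prove not to be hypothyroid. Including dogs with normal total T4 would exaggerate performance. Because laboratories report anything from about 40% to 97%, we will judge the assay on our own laboratory's subgroup estimate.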